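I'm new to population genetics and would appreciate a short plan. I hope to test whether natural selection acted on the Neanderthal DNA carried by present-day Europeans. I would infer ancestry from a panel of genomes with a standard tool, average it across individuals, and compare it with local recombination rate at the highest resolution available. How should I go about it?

A quick analysis could announce selection favoring Neanderthal DNA when the pattern depends on your tool. Some European Neanderthal maps correlate negatively with recombination at the finest scales, plausibly because short segments escape detection. Agreement between tools is weak at tens to hundreds of kilobases and good above several megabases.

Use two tools on your panel, each at several probability cutoffs. With a wavelet transform, isolate each scale, then check that the maps correlate with each other and relate consistently to recombination. Should any scales fail, try first to rest your argument on the remainder.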